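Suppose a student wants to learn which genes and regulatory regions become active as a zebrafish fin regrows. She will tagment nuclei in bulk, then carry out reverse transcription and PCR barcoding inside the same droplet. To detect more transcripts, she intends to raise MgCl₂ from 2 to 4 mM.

**What cost should she anticipate?**

She should expect more RNA but a lower ATAC fraction of reads in peaks (FRiP). Prolonging reverse transcription acts similarly.

**What should she run?**

She should premix for droplet concentrations of 4 mM MgCl₂, 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter, then reverse-transcribe at 42°C for 90 minutes.

**Will that carry over to fish?**

The additives largely restore FRiP in mouse fibroblasts without sacrificing RNA, but zebrafish needs checking. She should include both and track FRiP alongside UMIs.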